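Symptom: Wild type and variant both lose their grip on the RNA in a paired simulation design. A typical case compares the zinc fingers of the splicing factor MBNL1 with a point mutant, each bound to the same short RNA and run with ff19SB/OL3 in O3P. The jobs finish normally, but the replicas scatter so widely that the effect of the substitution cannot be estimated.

Likely cause: This polarizable water and force field combination can disorganize proteins within a few hundred nanoseconds, with metal sites, long loops and termini going first. Adding replicas would only sample the damage more thoroughly, and subtracting wild type from mutant will not reliably cancel it.

Diagnosis: Plot zinc-ligand distances and protein-only backbone RMSD for each domain. View the most mobile residues, looking for opened fingers or escaped metal.

Remedy: Restart both variants from the original coordinates in fixed-charge water. Bond or restrain zinc, which can escape even in OPC. Run about four 500 ns replicas per variant in ff19SB/OL3 with OPC, and repeat in ff14SB/OL3 with SPC/E. Keep logging interface bonds and any RNA tertiary contacts during extensions, since OPC can look sound initially and shed contacts over microseconds. Give most credence to a mutational effect that appears in both setups.

Limits: The O3P evidence is narrow and involves unrestrained metals and brief equilibration. Gentler preparation might help, which you can test against the two controls.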